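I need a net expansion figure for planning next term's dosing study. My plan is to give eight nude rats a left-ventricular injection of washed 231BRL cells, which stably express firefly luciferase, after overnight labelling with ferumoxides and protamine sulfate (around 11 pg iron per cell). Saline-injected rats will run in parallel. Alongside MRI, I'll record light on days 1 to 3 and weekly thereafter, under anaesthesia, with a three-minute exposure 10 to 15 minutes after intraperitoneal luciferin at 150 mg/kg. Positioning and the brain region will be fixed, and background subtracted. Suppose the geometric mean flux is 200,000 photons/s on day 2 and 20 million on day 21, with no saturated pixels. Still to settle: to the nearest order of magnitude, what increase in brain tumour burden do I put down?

The flux rises 100-fold, so I need to ask whether light per living cell changes much between days 2 and 21. It would take about a threefold change to move the nearest order of magnitude.

I think first of the iron, because it is concentrated on day 2 and diluted by day 21, so any dimming would inflate the ratio. But 11 pg spread over a cell's cross-section should absorb roughly a few percent of the red light that escapes through tissue, whereas I would need to lose about two thirds. The particles also sit coated in endosomes, apart from the cytosolic luciferase. The dextran coat and residual protamine give me no reason to expect strong inhibition two days after washing, and this load is generally well tolerated.

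Next I consider luciferin delivery. The blood–brain barrier restricts it, and established metastases can be leaky, which could brighten the late reading. However, luciferin does reach intact brain, many day 2 cells are still lodged in vessels with direct access to it, and poor oxygenation in larger lesions would work the other way. Dose, timing, anaesthesia and positioning are matched. I would allow perhaps twofold uncertainty here, as a rough estimate, but I see no good basis for a correction.

Finally, I wonder about the baseline. Some cells present on day 2 will die or stay dormant, so the successful clones must expand more than the ratio suggests. That loss properly belongs in a net figure, though, and by day 2 the initial circulating cells have largely cleared.

I would put down about a 100-fold (10²) net increase in viable brain tumour burden from day 2 to day 21, as estimated by bioluminescence. That is about 6.6 net doublings in 19 days, or one roughly every three days on average.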